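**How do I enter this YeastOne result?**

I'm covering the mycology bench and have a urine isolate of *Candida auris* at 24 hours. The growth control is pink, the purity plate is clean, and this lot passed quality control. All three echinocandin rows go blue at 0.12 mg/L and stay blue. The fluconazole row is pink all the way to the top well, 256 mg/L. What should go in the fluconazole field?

**Best answer**

Enter it as above 256 mg/L. An all-pink row needs a second look when the drug is caspofungin, because inhibited wild-type *C. auris* can still change the dye. That row is then read at about 50% growth reduction. Your pink row is fluconazole, and your caspofungin row has a clear endpoint, so the usual color reading stands. Don't search the fluconazole wells for smaller deposits, since reading that drug by growth can make resistant isolates look susceptible. High fluconazole MICs are common in this species.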